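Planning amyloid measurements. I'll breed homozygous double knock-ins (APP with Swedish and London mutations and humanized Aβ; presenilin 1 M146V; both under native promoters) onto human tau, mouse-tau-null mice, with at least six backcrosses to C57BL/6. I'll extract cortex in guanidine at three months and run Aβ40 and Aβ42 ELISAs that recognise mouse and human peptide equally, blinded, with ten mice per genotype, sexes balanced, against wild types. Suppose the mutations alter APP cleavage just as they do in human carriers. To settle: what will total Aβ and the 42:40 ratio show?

The Swedish mutation increases β-secretase cleavage, supplying more of both peptides, and humanizing the Aβ sequence also favours that cleavage. London and presenilin 1 M146V each shift γ-secretase processing towards Aβ42. Guanidine recovers soluble and aggregated peptide, and the ELISAs treat both species equally, so the wild-type comparison is fair.

Could the engineering change protein abundance enough to explain the result? These are knock-ins with normal gene copy number and native promoters, so APP and presenilin should stay near normal levels. A modest change in APP would scale both peptides together, leaving the ratio largely intact, and would be small beside the Swedish effect. Presenilin would have to fall substantially to distort processing, and nothing here suggests that. The tau background should have little influence on cleavage at this age.

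At three months, the knock-ins should show clearly higher total Aβ, roughly several-fold, and a higher 42:40 ratio than wild types, reflecting altered APP cleavage. Ten mice per genotype should comfortably resolve both changes.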